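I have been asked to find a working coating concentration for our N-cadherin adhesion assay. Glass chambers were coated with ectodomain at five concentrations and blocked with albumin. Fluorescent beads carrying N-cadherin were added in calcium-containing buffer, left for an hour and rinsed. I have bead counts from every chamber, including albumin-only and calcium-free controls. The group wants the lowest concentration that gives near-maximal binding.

Most people would start by plotting counts against coating concentration and looking for a plateau. Before doing that, I should ask whether anything could be adding a second adhesive to the glass.

That worry arises with living cultures. Cells apparently shed proteins that support attachment and axon growth, even at low density during one serum-free day, and this can conceal the coating's effect. Findings differ among labs, so anyone plating cells should check bare glass. The remedy is to passivate with polyethylene glycol and tether oriented protein to anchors of known spacing.

These chambers contain only beads and buffer. Nothing in them makes protein, so the ordinary titration is appropriate.

I will average the fields within each chamber, subtract the albumin-only count and plot the replicate means with their spread. The calcium-free control will tell me whether binding behaves like cadherin adhesion. If the curve levels off, I will recommend the lowest concentration near that plateau, reported in µg/mL of coating solution. If it is still climbing, I will extend the series.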